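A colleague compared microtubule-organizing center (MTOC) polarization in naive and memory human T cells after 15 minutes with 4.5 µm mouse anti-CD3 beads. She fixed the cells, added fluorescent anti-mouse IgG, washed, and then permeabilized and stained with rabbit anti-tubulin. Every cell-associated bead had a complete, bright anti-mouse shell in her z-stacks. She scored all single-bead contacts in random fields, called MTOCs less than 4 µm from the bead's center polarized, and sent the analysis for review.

Her scoring is sound. Bead distances become unreliable when T cells, whether primary or Jurkat, engulf beads and bring them near the MTOC without a surface synapse. Here, antibody applied before permeabilization reached the whole surface of every bead. An enclosed bead would have stayed unlabeled, so these are external contacts in both populations.

Her cutoff corresponds to 1.75 µm from the bead's surface and suits this bead size and timing. She should keep the assay, mention the staining in her methods, and compare naive and memory fractions across donors as usual.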